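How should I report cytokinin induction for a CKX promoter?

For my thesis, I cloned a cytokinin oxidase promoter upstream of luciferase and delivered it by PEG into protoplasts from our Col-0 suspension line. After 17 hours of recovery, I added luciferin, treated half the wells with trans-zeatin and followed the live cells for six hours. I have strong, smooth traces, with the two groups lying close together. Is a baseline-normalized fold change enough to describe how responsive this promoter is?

That number could label a responsive promoter as nearly insensitive. Seventeen hours of recovery gives plenty of light, but it can hide most of the hormone effect, apparently because the cells have already stocked up on luciferase.

Think of the measured fold change as 1 + S/B, where S is light due to hormone and B is background. The same S looks less impressive as B grows. Normalizing to baseline rescales both, so you need a new run with a shorter recovery.

1. Start early, and keep the protoplasts around 25°C for six hours after the last transfection wash.
2. Divide each transfection between mock and hormone wells, using a minimum of four each, and supply D-luciferin at 200 µM final.
3. Take a reading every 5 minutes over the next hour.
4. Seven hours after washing, give 1 µM trans-zeatin or mock and return the plate to the reader immediately. Follow it for as long as 10 hours, although rapid promoters peak within about 1 to 2.
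5. Make sure the groups overlapped before dosing, then find the area under each trace after dosing. Report treated/mock as fold induction and treated − mock as hormone-specific activity.

The explanation is an inference, and the schedule has support from only one suspension line. For your promoter, set recoveries of 4, 6 and 8 hours beside an overnight one. Judge them by the gap between groups compared with replicate variation. A weak responder may do best at 8 hours.

Two controls will help. Use qPCR on a known endogenous cytokinin target, which can still be induced after a night's rest, to tell masking from unresponsive cells. Also co-express a type-B response regulator as a positive control. It can boost hormone-specific activity severalfold or more, though background may climb too. Balance all mixes with empty vector, because adding DNA lowers reporter output.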